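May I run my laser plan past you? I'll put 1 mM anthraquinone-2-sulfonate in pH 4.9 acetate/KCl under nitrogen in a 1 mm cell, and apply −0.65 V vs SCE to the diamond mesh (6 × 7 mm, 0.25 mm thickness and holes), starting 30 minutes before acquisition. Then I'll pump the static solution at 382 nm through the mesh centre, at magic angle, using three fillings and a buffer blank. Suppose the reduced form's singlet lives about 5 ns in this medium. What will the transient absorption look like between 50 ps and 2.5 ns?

If I imagine three agreeing fillings and a clean blank giving a wrong spectrum, my first suspect is leftover quinone, since neither check would reveal it. But −0.65 V is roughly 0.3 V beyond the reduction potential at this pH, so conversion is limited by transport. With the mesh centred, molecules must diffuse about 0.4 mm. Taking a rough diffusion coefficient of 5 × 10⁻⁶ cm²/s gives about five minutes, so thirty is ample. Fresh quinone diffuses only a millimetre or so in that time, and would have to cross 3 mm of reducing mesh to reach the centre. Moreover, 382 nm lies near the hydroquinone's maximum and on the quinone's weak tail. A large fraction would have to remain oxidised to matter, and I expect a few percent at most.

My other suspect is photoproduct accumulating in the static solution, which could also recur in every filling. A 5 ns singlet is long gone between pulses at ordinary kilohertz rates, so this needs appreciable irreversible chemistry. Nitrogen limits oxidation, diffusion renews the small illuminated volume, and any regenerated quinone is close to an electrode that reduces it again. With the potential held and modest pump energy, I doubt this dominates, and comparing the first and last scans would reveal progressive damage.

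By 50 ps, solvation and vibrational cooling should be essentially complete, while the magic angle removes rotational decay. That leaves population loss, with a surviving fraction of exp(−2.45/5), or about 0.61.

I therefore expect the hydroquinone's singlet spectrum, comprising excited-state absorption, a bleach near 380 nm and stimulated emission in the visible wherever absorption does not outweigh it. Its shape should stay nearly constant while the singlet features fade by about 40%, leaving about 60% at 2.5 ns. Your window will capture only part of the decay, so the fitted lifetime will be approximate.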